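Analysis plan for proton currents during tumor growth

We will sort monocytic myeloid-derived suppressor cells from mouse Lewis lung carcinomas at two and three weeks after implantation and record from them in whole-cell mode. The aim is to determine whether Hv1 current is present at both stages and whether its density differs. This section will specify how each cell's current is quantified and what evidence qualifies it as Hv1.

Each two-second ramp (−60 to +150 mV) will be individually corrected by subtracting a line fitted between −60 and −30 mV. Current near +145 mV, averaged over two or three sweeps, will be divided by capacitance. These cells often carry under 100 pA, seemingly too little for dependable tail reversal, so requiring it could discard Hv1-bearing cells. Identification will require reversible shrinkage and a rising step threshold with bath acidification, plus roughly 75% block by 200 µM ClGBI. If pilot tails are unreliable, we will retain the cells and report selectivity as unmeasured.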